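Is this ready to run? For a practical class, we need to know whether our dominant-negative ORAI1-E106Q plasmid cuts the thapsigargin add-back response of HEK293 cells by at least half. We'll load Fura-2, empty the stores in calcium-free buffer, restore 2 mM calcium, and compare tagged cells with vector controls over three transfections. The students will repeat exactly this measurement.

Whenever a disabling mutation is involved, I ask whether the conclusion needs the activity to be wholly gone. A small remainder can have large effects if something downstream amplifies it. With this mutant, HEK293 cells can give a flat add-back and still oscillate in carbachol, probably because unseen influx replenishes their stores. That would undermine a claim of complete block.

Your claim, though, is only that the add-back falls by half. The same trickle may well be present, but entry too small to register cannot push that response over a fifty percent threshold.

Run it as written. Subtract the baseline just before calcium returns, average by coverslip, and express the mutant's rise as a percentage of the same day's control.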